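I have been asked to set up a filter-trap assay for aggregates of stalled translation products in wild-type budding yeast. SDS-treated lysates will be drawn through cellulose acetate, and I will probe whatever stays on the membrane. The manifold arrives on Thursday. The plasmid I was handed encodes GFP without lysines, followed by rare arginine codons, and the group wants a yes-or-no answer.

A blank membrane would tell me little. Removing lysines permits CAT tailing without ensuring detectable aggregates, and lysine-free GFP accumulates poorly whichever instrument I use.

I need a carrier that remains plentiful, so I will build HA-tagged, lysine-free Protein A ZZ and stall it on hammerhead-cleaved mRNA. I will keep both elements, since their separate effects are unknown. By western, I will compare stop-codon versions with and without lysines for similar abundance, then confirm the stalled version's slow aggregate smear. That sample can test whether my filter retains these aggregates.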